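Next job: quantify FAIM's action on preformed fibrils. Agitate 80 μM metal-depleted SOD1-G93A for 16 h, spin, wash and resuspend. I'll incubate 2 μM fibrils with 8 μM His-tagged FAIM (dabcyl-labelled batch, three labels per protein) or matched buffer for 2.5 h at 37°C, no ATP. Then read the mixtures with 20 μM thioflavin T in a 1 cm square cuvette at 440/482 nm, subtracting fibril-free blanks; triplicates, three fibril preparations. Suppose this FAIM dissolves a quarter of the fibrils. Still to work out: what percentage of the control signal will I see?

Thioflavin T reports fibril mass only if excitation and emission light pass equally well through both samples. Dabcyl is a dark quencher with a broad absorption band around 450 to 480 nm, covering both my wavelengths, and 8 μM FAIM with three labels brings 24 μM of it.

Taking roughly 25,000 to 30,000 M⁻¹ cm⁻¹ at each wavelength gives absorbances of about 0.6 to 0.7. With light travelling about 0.5 cm in and 0.5 cm out, the fraction detected is 10^(−(A440 + A482)/2), or roughly 0.20 to 0.25. The buffer control suffers no such loss from dabcyl, and subtracting blanks cannot correct a multiplicative attenuation.

With 75% of the fibrils left, I should see roughly 15 to 20% of the control signal, possibly less if fibril-bound FAIM also quenches the dye directly. That would look like over 80% dissolution, and even inactive FAIM would appear to remove most of the fibrils.

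I'll use unlabelled FAIM, which should give about 75%, and confirm dissolution by measuring SOD1 in pellet and supernatant.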